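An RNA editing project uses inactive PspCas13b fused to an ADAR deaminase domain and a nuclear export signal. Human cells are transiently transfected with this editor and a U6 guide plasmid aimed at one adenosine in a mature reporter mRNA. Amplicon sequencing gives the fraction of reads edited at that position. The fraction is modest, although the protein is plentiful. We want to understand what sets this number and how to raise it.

A guide-directed edit arises only when editor, guide and mRNA meet in the same compartment. The edited fraction therefore depends on the amount of loaded editor beside the target, which a protein blot cannot reveal.

The mature mRNA and the export-tagged editor are mainly cytoplasmic. U6 guides, made by polymerase III, stay mostly nuclear even when Cas13 is exported. This holds for Cas13b, although it is routinely paired with U6. Adding protein thus does little about the shortage, and the remedy is to give the guide its own way out.

U1 snRNA has such a route. It is made by polymerase II, capped and exported, and it returns to the nucleus after proteins assemble on its Sm site. Keeping the outward journey while removing the return gives the design, from 5′ to 3′.

1. Use about 400 bp of human U1 promoter to obtain a capped transcript.
2. Make the first transcribed nucleotide adenosine, because guanosine is less effective and pyrimidines scatter the start site.
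3. Replace the entire snRNA body with a 30-nucleotide spacer followed by the direct repeat. Leave out stem-loop 4 and the Sm site.
4. Keep the native downstream region of about ten nucleotides.
5. End with the U1 3′ box, which directs end processing. It takes the place of a polymerase III terminator or polyadenylation signal.

Keep the same editor. Where editing starts low, a gain of roughly threefold is a reasonable hope, but the evidence is mostly from transiently transfected reporters. Measure your own gain with identical spacers under U1 and U6, each against its own non-targeting control.

To check location, perform RNA FISH with Cas13 co-expressed, since unbound U1 guides appear unstable. Export has been visualised only with CasRx, so this check is worthwhile for your editor.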